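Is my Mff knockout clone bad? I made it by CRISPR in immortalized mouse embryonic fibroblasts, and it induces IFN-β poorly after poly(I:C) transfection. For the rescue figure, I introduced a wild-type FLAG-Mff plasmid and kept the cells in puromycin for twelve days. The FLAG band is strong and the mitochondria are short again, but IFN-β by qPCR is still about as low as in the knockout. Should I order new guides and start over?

Keep the clone for now, because your rescue may be a false negative. Stably expressed wild-type Mff can become excessively phosphorylated at serine 146, an AMPK site. That form favors fission, whereas unphosphorylated Mff supports MAVS clustering and interferon induction. Your strong band and short mitochondria are therefore compatible with Mff that cannot support signaling.

The change that matters most is to express Mff transiently.

1. Use full-length Mff with an N-terminal FLAG tag in pcDNA3.1 or a similar vector. Find the AMPK site in your isoform, since splicing shifts the numbering.
2. Lipofect the knockout with about 1.25 µg per well of a six-well plate, and leave out the puromycin. Give parental and knockout controls the same amount of empty vector. Keep unstimulated wells for each, because DNA alone can induce interferon.
3. Wait about 24 hours, adjusting this with a pilot blot for total and phosphorylated Mff. Feed the cells well, as energy stress activates AMPK.
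4. Transfect low-molecular-weight poly(I:C) at 1 µg/mL and collect RNA about eight hours later. After that, the parental response fades while the weak knockout response lingers, hiding the gap.
5. Compare the ratio of phosphorylated to total Mff in the transfected cells, parental cells and your old line. Treat cells for two hours with 2 mM AICAR for a high reference or 20 µM compound C for a low one. Slower migration is another sign of phosphorylation.
6. Call it a rescue if IFN-β exceeds the empty-vector knockout and mitochondrial MAVS staining goes from diffuse to punctate.

If you need a permanent line, make non-phosphorylatable S146A, with wild-type, S146D and vector lines for comparison. Remember that S146A largely escapes normal metabolic control.

The evidence is limited to plasmid-selected fibroblasts, and why stable expression raises phosphorylation is unknown. Step 5 will show whether the explanation fits your cells.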